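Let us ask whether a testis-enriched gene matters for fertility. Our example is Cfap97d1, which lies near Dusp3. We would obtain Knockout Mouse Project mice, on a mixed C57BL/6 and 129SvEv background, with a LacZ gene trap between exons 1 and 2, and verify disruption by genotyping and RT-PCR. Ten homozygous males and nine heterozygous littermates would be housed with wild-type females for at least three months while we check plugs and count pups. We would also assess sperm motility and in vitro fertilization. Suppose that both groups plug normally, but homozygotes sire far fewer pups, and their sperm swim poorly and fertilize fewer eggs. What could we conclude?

We could conclude, with good confidence, that Cfap97d1 is needed for normal male fertility and supports sperm motility. Normal plugging shows that the males mate, while poor swimming and reduced fertilization in vitro place the defect in the sperm.

Might the cassette, or a linked variant, be acting through a neighbour such as Dusp3? That would require a second gene in this small region to impair sperm recessively, whereas the gene we know is disrupted is testis-enriched and belongs to a cilia- and flagella-associated family. Such a coincidence is possible but unlikely, and littermate controls account for the general mixed background. We would next examine flagellar beating and axoneme structure to learn why the sperm fail.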